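Native mass spectrometry can be used to watch enzymes assemble iron-sulfur clusters, with the spray buffer doubling as reaction medium. The customary ammonium acetate gives clean spectra but slows assembly, possibly by competing for iron. Formate interferes less. An ingredient chosen for convenience, when present in bulk, can become a participant.

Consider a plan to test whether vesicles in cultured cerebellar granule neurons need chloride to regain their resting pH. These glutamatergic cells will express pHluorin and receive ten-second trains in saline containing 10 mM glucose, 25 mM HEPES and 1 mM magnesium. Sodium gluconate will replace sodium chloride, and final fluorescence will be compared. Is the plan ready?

Here too, a customary solution becomes the reaction medium, so its main ingredients may restrain the reaction. Each retrieved vesicle encloses bath, putting HEPES and gluconate in acetate's position. The chemistry differs: low chloride probably limits proton delivery, so that trapped buffer decides the endpoint. Fluorescence could stay high and make chloride seem indispensable.

The plan needs more than matched HEPES. Hippocampal vesicles stop short in gluconate with 25 mM HEPES, yet finish, slowly, with less HEPES or with methanesulfonate. Check for this in granule neurons by running chloride and both substitutes at 5 and 25 mM HEPES. Fit a free plateau, and obtain rates from a pH 5.25 surface quench. If only the slowing persists, report that chloride speeds acidification.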